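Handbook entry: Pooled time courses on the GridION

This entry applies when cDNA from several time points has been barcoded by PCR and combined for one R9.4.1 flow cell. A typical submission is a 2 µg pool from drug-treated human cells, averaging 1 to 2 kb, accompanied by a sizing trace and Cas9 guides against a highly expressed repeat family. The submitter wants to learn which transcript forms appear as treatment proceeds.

1. Treat the pool with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer (two hours, 37 °C). **Never skip this step.** Phosphatase alone leaves cDNA's plentiful 3′ hydroxyls free, and these appear to carry partly ligated adapters into the run, wasting most pores. A dideoxy end cannot ligate.
2. Heat (20 minutes, 75 °C) and bead-purify, so that the later cuts escape blocking.
3. Apply heat-labile phosphatase (30 minutes, 37 °C) to remove background phosphates, then inactivate it (five minutes, 80 °C).
4. Cleave with 10 pmol Cas9-guide complex (15 minutes, 37 °C) to create ligatable target ends.
5. Add thermolabile protease (10 minutes, 56 °C) and inactivate it (15 minutes, 70 °C), or use your enzyme's conditions. Releasing bound Cas9 increases output around fourfold.
6. Complete the library by dA-tailing, ligating and cleaning with 0.4× beads and Short Fragment Buffer.
7. Review pore states for 30 minutes, because supporting evidence is sparse and excludes newer chemistries. Continued adapter signal suggests that step 1 was incomplete.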